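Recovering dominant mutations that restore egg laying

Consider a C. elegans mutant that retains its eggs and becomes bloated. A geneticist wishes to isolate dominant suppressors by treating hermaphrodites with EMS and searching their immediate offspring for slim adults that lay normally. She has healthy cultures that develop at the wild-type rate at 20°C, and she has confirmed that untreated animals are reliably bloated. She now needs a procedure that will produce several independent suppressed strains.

The decisive detail is that candidates are chosen in the F1, before their mutations have had to pass through their own germlines. EMS ethylates guanine, which mispairs only after a variable number of replications. When the customary late L4s or young adults are treated, a mutation may become fixed during the F1's embryonic divisions. The animal can then have suppressed egg-laying tissues and unmutated germ cells. Treating young larvae allows fixation within the parent's proliferating germline, so the F1 carries the change throughout its body.

The procedure is as follows.

1. Bleach gravid animals and let the eggs hatch overnight without food, which excludes older worms.
2. Feed the arrested larvae and apply EMS at L2, about 16–24 hours later at 20°C. They should be roughly a third of adult length, with no pale vulval crescent. L1 through L3 will serve, but adults should be avoided even before they contain eggs. For a slower strain, first time the pause in pumping and movement at the first molt.
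3. Distribute the parents among many plates and inspect them repeatedly across the brood. Single several candidates from each positive plate to allow for sterility, but regard only one line per plate as independent.
4. Examine every candidate's offspring. About three-quarters are suppressed if it was heterozygous, and all are if it was one of the occasional homozygotes. A candidate with none was probably mosaic.
5. Divide the candidates with suppressed offspring by all fertile candidates. A low value calls for earlier treatment.

Early exposure costs less than might be feared. Delayed fixation usually limits a mutation to a few siblings, although treating L1s can reduce broods by about a third.

The evidence is limited. The disadvantage of adults is clear, that of L4s is less certain, and the superiority of L2 over its neighboring stages is tentative. Independent heritable lines per treated parent provide the proper measure for testing this in a given strain.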